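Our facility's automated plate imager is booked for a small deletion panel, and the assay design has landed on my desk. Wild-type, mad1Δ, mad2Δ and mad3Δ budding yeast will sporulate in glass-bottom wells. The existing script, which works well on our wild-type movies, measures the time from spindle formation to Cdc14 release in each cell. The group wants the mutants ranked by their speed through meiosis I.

Would that script treat all four genotypes fairly? I trust its endpoint for wild type and mad3Δ. In the mad1Δ and mad2Δ wells, though, Cdc14 will frequently escape the nucleolus ahead of kinetochore splitting. Those two could top the ranking just because their marker fires early.

I'll ask for Rec8-GFP and red kinetochores throughout the panel. The script should detect the start of a sharp, sustained drop in bulk Rec8 while tolerating the pool that remains around centromeres. A pilot plate will let me match that threshold to poleward separation in every genotype before locking a single setting.

The starting point bothers me too. Those same two mutants are slow between prophase exit and metaphase, and a clock triggered by spindle formation may miss this. I'll trigger on kinetochore reclustering and mark splitting as the boundary between stages.

The group will get separate rankings for the approach to metaphase and for metaphase itself, with totals beside them. If a strain won't tolerate tagged Rec8, I'll use sustained spindle elongation, validated against Rec8 in a companion strain.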